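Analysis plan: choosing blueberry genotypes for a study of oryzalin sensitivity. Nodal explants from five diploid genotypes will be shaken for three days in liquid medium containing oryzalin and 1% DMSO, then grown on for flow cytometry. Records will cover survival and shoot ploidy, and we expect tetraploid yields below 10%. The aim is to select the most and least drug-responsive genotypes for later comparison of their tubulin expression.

Genotypes will be ranked by their gain over their own solvent-only controls. Shaking with solvent can itself produce tetraploids, so raw yields could make an unresponsive genotype appear sensitive. This background is poorly characterized and may differ among genotypes.

Each genotype will therefore have an equally large, concurrent drug-free group, handled and screened for ploidy identically. Response will be treated minus control tetraploids per starting explant, with a 95% confidence interval. No genotype will enter the expression work as a responder unless that interval lies above zero.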